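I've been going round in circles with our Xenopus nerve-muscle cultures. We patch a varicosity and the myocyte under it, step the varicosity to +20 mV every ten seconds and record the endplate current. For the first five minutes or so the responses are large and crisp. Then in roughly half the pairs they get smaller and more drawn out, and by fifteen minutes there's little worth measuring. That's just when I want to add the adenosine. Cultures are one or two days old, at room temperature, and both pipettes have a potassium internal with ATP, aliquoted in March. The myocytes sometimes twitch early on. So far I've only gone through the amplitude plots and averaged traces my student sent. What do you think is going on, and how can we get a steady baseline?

My best bet is rising myocyte series resistance after twitching, which both shrinks and slows currents. Check the raw sweeps, comparing early and late spontaneous minis and capacitive transients.

1. If minis and myocyte transients also slow, it's access. Use 2 to 3 MΩ pipettes, compensate, and add 10 mM EGTA to the myocyte internal to limit contraction.

2. If minis are unchanged, suspect presynaptic washout or failing varicosity access. Use amphotericin perforated patch there (about 250 µg/ml), or stimulate the soma instead. For whole-cell, make fresh internal with 4 mM MgATP and 0.3 mM GTP, which adenosine signalling needs anyway. Discard sweeps where the varicosity shows a huge linear leak and no membrane transient, since its seal has gone and any slow response could be potassium ejected from the pipette.

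3. If single responses stay crisp, latency jitter is smearing the averages, so measure individually and check the varicosity clamp.

Add adenosine after five stable minutes, rejecting pairs whose access changes over 20%, and interleave vehicle controls.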